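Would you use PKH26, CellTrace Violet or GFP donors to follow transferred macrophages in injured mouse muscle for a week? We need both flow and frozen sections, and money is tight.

I would use GFP donors, especially if a neighboring lab can spare one or two. One mouse usually yields tens of millions of bone marrow-derived macrophages, so the cost per recipient is small. GFP does not dilute with division and generally fades once a dead cell is digested, which matters in injured muscle full of host phagocytes.

PKH26 is my last choice, because it persists in host macrophages that eat your cells and can look like donor survival. CellTrace Violet is a reasonable cheap option for flow over the first few days, but it dilutes with division, is harder to see in sections and clashes with DAPI.

For a first attempt, I would do the following.

- Use a ubiquitous reporter matched to the recipients' background and sex, and confirm that the macrophages are uniformly bright after seven days in M-CSF. Rejection of GFP is seldom limiting over one week in C57BL/6 mice.

- Inject about 0.5 to 1 million cells in 20 µL PBS into the tibialis anterior, one to three days after injury. Pilot harvests at days 1 and 7 after transfer, since heavy losses are common and the early sample distinguishes poor delivery from poor survival.

- Fix before freezing, because soluble GFP leaks out of unfixed sections. Use 2 to 4% paraformaldehyde for two to four hours, then 30% sucrose overnight. Anti-GFP with a far-red secondary avoids the green autofluorescence of damaged fibers.

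- For flow, gate live CD45+ CD11b+ CD64+ singlets, plot GFP against an empty neighboring channel, and set the threshold on injured muscle given PBS alone.

If your protocol permits bilateral injury, use one leg for flow and the other for sections to halve the number of recipients.

Should GFP mice prove expensive, ask around for CD45.1 donors, which are excellent for flow but need more staining optimization on sections. If neither is available, use CellTrace Violet at about 5 µM with a far-red nuclear stain, and confirm that it is still detectable at day 7 before committing the cohort.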